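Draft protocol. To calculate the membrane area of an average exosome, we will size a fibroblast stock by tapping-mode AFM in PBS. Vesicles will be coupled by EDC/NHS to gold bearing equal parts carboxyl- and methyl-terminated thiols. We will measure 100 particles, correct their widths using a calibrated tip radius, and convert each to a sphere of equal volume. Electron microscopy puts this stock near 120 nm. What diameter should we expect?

Comments. Tip broadening is the obvious concern, but your calibrated correction deals with it.

I am more interested in the fact that a soft object must be fastened down before it can be measured. A support can squash such objects, break them, or retain only some. Calculating back from volume undoes the squashing only if the objects remain whole and represent the original population.

Here hydrophobic contact and direct amide anchoring probably pull the membranes flat, and the volume-equivalent diameter also comes out low, possibly through rupture or selective capture. The effect varies with cell source, but you could get something nearer 60 nm than 120, which would give you about a quarter of the true area.

Although a polycation sounds harsher, mica coated with poly-L-lysine and glutaraldehyde captures more exosomes, keeps them taller, and gives more realistic sizes. The evidence is limited, so confirm this with your stock. No volume correction will rescue the gold data, and I would revise the protocol as follows.

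1. Cover freshly cleaved mica with 100–200 µL of 0.01% poly-L-lysine for 30 minutes.
2. Rinse with PBS, apply 0.2% glutaraldehyde in water for 30 minutes, and rinse again.
3. Add 15 µL of vesicles in amine-free buffer for 30 minutes, rinse, and image under PBS within a day.
4. Check the volume-equivalent diameters against your electron micrographs before calculating areas.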